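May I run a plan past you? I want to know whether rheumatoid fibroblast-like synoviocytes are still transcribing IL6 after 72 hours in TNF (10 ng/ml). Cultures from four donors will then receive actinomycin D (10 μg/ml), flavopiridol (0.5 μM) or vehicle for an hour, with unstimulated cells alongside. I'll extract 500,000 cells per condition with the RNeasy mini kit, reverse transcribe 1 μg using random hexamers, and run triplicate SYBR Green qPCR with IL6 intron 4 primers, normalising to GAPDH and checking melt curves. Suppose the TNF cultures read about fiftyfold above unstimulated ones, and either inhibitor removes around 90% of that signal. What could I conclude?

Let's follow intron 4 from the gene to the qPCR well. Polymerase makes it as part of IL6 pre-mRNA, and it is normally spliced out and degraded within minutes. Mature mRNA, however stable, contributes nothing. We might worry about a lingering intron or retained transcript made earlier in the stimulation, but a stable leftover would survive an hour without transcription. Here about 90% disappears, implying a half-life of roughly 18 minutes or less. The pool therefore needs continual replenishment, and two inhibitors with different mechanisms agree on that.

Next we lyse the cells, nuclei included, and load the column. Pre-mRNA is long enough to be retained, but some genomic DNA can come along too. Random hexamers copy the intronic RNA, and the primers then amplify cDNA and genomic DNA alike, with identical melt curves. How much could be DNA? If we call the unstimulated signal 1, TNF gives 50 and the inhibitors leave about 5. Even if the whole baseline were DNA, similar carryover would explain only about 2% of the TNF signal. Neither drug removes the gene, so DNA cannot plausibly explain the 45 units lost. DNase and a no-RT control would mainly refine the baseline and residual.

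Finally, we divide by GAPDH. Its mRNA lasts many hours, so it should barely change during the block, and a slight fall would make us underestimate the inhibition.

We can conclude that these synoviocytes are still actively transcribing IL6 after 72 hours in TNF, well above the unstimulated level. The fiftyfold figure describes intron-containing RNA signal and is an approximate guide to transcription rate, since processing speed and background also affect it.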